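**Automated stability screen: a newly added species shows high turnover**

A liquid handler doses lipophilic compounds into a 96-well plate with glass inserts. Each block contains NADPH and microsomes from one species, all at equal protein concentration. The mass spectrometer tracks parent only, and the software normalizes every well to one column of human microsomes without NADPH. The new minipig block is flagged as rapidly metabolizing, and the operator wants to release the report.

**Possible cause:** The reference column contains a different preparation. Even in glass at equal protein, non-metabolic losses can differ by tens of percentage points, enough to produce the whole signal.

**Action:** Release minipig results only as percent recovered, with metabolism undetermined and no interim estimate. Rerun with replicate no-NADPH wells for every preparation. Set the software to calculate, within each block, 100 × (parent without NADPH − parent with NADPH) / starting parent. Flag differences within scatter as unresolved. Restore a common reference only after demonstrating equal recovery.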